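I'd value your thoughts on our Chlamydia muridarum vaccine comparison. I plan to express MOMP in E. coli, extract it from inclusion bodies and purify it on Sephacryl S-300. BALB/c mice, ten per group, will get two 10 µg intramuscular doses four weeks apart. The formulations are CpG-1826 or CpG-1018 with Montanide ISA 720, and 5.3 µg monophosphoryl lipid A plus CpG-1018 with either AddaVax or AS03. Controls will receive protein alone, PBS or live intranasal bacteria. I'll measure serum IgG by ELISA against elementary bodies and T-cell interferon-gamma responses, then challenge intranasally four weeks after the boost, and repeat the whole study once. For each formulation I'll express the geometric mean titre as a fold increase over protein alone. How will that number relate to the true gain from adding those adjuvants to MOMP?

The ratio depends as much on the protein-only group as on the adjuvanted groups, so the main question is whether that baseline is sound.

Endotoxin from E. coli could raise it. Because the same contaminant would probably add less to formulations already containing strong adjuvants, especially monophosphoryl lipid A, it would compress the fold increases. As a rough estimate, an appreciable adjuvant effect in mice would take tens to hundreds of nanograms per injection. At 10 µg of protein, 100 ng is 1% by mass, or about 100,000 endotoxin units per milligram. Crude material can reach that, and porins can bind lipopolysaccharide, but ordinary inclusion-body washing followed by chromatography should leave considerably less. Gel filtration does not guarantee removal, so the lot merits an endotoxin assay with a spike-recovery control. Trace carryover is nevertheless unlikely to rival these adjuvants. Coating the ELISA with elementary bodies also largely prevents antibodies to E. coli contaminants from being counted.

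A second concern is the assay floor. Recombinant MOMP alone is a weak immunogen, and only some of the antibodies it induces will recognise elementary bodies. If several control mice fall below the first dilution, the denominator will depend on the value assigned to them. Assigning half the detection limit instead of the limit itself could change the ratio by up to twofold, although it would leave the ranking of formulations intact. A low starting dilution reduces this problem.

The fold increase should therefore be a fair estimate of the gain in elementary-body-binding IgG from adding each complete formulation to this MOMP preparation, with no large systematic distortion expected. Use one antigen lot across groups and calculate ratios within each study. If protein-only titres are undetectable, use the detection limit and report the gain as a minimum. The gain in protection must come separately from the challenge results.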